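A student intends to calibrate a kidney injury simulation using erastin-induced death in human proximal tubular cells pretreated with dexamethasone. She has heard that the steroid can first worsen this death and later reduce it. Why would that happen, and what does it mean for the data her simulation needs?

**What must the simulation allow for?**

In one such line at least, pretreated cells show more death than vehicle controls after 16 h of erastin, yet less after 24 h.

**Why does this happen?**

The protection needs the glucocorticoid receptor, probably because induced ferritin stores iron, though other receptor-driven changes could explain it. Lowered glutathione is only a candidate cause of the early sensitization.

**What should she fit?**

A constant multiplier on death cannot give both directions. She should measure death against matched vehicle at both times and fit each effect separately.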